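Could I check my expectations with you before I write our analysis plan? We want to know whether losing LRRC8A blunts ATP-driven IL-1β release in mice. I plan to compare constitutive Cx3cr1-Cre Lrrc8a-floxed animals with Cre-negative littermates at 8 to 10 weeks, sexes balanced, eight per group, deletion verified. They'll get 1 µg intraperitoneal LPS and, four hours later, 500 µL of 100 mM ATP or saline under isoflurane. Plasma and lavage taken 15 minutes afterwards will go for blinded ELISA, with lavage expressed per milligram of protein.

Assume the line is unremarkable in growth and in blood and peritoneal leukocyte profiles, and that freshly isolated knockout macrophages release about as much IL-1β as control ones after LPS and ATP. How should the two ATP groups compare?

Let's start with what this challenge relies on. It was built around ordinary mice, whose resident peritoneal macrophages make pro-IL-1β after LPS and release the mature cytokine when ATP opens P2X7. Lifelong deletion could change that starting population, leaving us comparing cell numbers. But we'd need a sizeable shift to move this readout, and our blood and peritoneal profiles are normal. Freshly isolated cells also respond normally, so we have similar numbers of similarly capable cells.

Next, could the animal need LRRC8A where the dish doesn't? The channel matters when hypotonic swelling activates NLRP3, whereas P2X7 provides its own route for potassium efflux. Our 100 mM ATP, neutralised and made up in saline, is hypertonic, so we aren't introducing a hypotonic stimulus. Fifteen minutes also leaves little time for indirect effects through recruited cells.

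We should therefore expect both ATP groups to rise well above their saline controls, with similar IL-1β in knockouts and littermates, in both lavage and plasma. We'd test the genotype-by-treatment interaction and report the genotype ratio with its confidence interval. With eight per group, a match would argue against a major requirement for LRRC8A in Cx3cr1-lineage cells, while leaving room for a small contribution.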